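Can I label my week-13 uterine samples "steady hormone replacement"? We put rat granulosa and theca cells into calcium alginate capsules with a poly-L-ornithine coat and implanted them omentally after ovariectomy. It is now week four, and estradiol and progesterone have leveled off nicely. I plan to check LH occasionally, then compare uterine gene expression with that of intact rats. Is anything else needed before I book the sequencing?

Best answer: That label needs weekly estradiol measurements through day 90, so start now. In capsules like yours, estradiol can slip from roughly day 40-60 while progesterone holds and both LH and FSH remain low. Even unbroken capsules with living cells and little scarring would not exclude it. Your expression differences could partly reflect waning estrogen.

Run the other hormones too, and include ovariectomized rats carrying empty capsules. Subtract their mean estradiol from the treated mean at days 30 and 90, then divide the later difference by the earlier. A ratio near one, with flat individual trends after day 40, supports your label.

Should only estradiol drop, look at the gel before blaming luteinization, and use von Kossa staining to check for mineral. Calcification is a plausible cause because gelling with strontium can prevent both visible deposits and the drop, though support is limited. Test that beside calcium next time.

Your implants may be fine. Labs disagree for unknown reasons, and uncoated calcium beads under the skin can hold for twelve weeks.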